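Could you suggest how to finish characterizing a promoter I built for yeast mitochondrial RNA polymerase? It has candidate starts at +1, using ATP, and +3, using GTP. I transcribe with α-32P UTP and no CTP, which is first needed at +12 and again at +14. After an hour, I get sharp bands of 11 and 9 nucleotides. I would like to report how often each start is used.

First, repeat the reaction with γ-32P GTP as the only label, and see whether the 11-mer becomes radioactive. This label marks the 5′ ends of RNA begun at +3. Misincorporation or a trace of CTP can carry that RNA past +12 to +14, making it exactly as long as the +1 product. Your present gel therefore puts +1 usage anywhere between zero and its apparent share.

Skip phosphatase treatment, and include inactive polymerase to check for label transfer by a kinase. Run γ-32P ATP separately too, remembering that a labeled 11-mer there could still be a mixture.

From the GTP lane, take r as the 11-mer signal divided by the 9-mer signal. In an otherwise identical UTP-labeled reaction, divide the 9-mer signal by its number of labeled phosphates to get S. Downstream RNA is D = S(1 + r). Upstream RNA is U = (11-mer signal − rSn)/m, where n and m count labeled phosphates in the read-through and +1 products. Report U/(U + D), provided little RNA passes +14 and both starts turn over similarly.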